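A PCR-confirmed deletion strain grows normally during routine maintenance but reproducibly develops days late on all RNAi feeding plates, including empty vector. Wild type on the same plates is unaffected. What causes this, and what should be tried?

The likeliest cause is a sensitivity to the food. Maintenance plates normally carry OP50, an E. coli B strain, whereas RNAi uses the K-12 derivative HT115, and their nutritional differences can expose defects that are otherwise silent. The sensitivity could come from your deletion or from a background mutation, since PCR confirms the deletion but says nothing about the rest of the genome. Less likely causes are the plate additives, particularly tetracycline if you include it, and poor recovery from bleaching or L1 starvation if you synchronize only for RNAi.

One experiment separates these. Put bleached mutant and wild-type eggs directly on OP50 on plain NGM, empty-vector HT115 on plain NGM, and empty-vector HT115 on RNAi plates, then time them to L4 at 20°C, allowing at least five days. Bleaching matters because transferred adults carry OP50, and even 1% in the lawn can mask a diet-dependent delay. A delay on both HT115 conditions implicates the bacteria. A delay only on RNAi plates implicates the recipe, so omit tetracycline and test the other additives singly, using 25 µg/ml carbenicillin and 1 mM IPTG. If the delay disappears, skip L1 starvation. If it appears on OP50 too, suspect bleaching and switch to two-hour egg lays by adults cleared of OP50.

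If it is the bacteria, test an independent allele and outcross your strain four to six times, following the deletion by PCR. Keep several homozygous mutant and wild-type sibling lines and compare them with that allele on pure HT115. A deletion line that grows normally points to a background mutation and gives you a usable strain. If the delay stays with the deletion, confirm by rescue or a fresh CRISPR allele, because closely linked mutations survive outcrossing. Also try 10 µM copper chloride in the plates, since loss of the copper importer chca-1 is one possible cause. Recovery suggests copper deficiency, but identifying the gene takes mapping and sequencing.

Should the deleted gene itself be responsible, you have a diet-dependent phenotype that may be worth pursuing. For the knockdowns, transform your plasmids into the RNAi-competent strain OP50(xu363), available from the CGC, and check efficiency with a positive control such as unc-22. Alternatively, raise worms on OP50 and transfer them at L4 for adult phenotypes. Either way, compare animals by developmental stage against the same strain on empty vector.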